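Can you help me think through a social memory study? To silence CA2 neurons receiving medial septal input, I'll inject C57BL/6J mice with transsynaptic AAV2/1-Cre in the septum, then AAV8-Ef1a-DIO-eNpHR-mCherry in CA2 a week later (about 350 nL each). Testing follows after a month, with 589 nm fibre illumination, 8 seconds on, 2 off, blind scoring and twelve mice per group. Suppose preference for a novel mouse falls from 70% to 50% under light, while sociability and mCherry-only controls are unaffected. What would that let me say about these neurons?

A fall to 50% is a complete loss of novelty preference. Unaffected mCherry controls argue against light or surgery as the cause, and preserved sociability shows that the mice can still approach and investigate others.

Could halorhodopsin be expressed without Cre, silencing cells outside your intended population? DIO vectors can leak, but usually faintly or in scattered cells. Halorhodopsin moves at most one chloride ion per absorbed photon and needs abundant expression to silence a neuron, so ordinary leak is very unlikely to abolish a behaviour. The effect can reasonably be assigned to the Cre-labelled cells. These are best described as septum-connected, since AAV1 can also travel retrogradely, although widespread septal innervation of CA2 makes them likely recipients either way.

With expression and fibres located in CA2, you could say that activity in this population is required for social novelty preference in your memory test, while being dispensable for sociability. That claim concerns the CA2 neurons themselves, and whether their septal input is required is a separate question.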